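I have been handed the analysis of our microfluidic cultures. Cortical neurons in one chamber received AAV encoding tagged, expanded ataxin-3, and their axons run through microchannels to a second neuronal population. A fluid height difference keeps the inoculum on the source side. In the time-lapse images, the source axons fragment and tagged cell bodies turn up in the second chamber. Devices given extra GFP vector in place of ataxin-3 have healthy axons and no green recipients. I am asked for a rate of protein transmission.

Before fitting a rate, I need to know what crossed. The fluid barrier holds back free virus, but it cannot stop particles carried inside axons. When those axons break apart, they could release vector beside the recipients, which would then make ataxin-3 themselves. That belongs at the top of my list of explanations.

Do the GFP devices make it less likely? They do not, because their axons never broke. Adding more vector does not supply the missing damage.

I will request devices with GFP vector plus the damaging ataxin-3 dose, and GFP-only devices with the same total particles, capsid, promoter and imaging schedule. I also want an ataxin-3 dose low enough to preserve axons. If green recipients appear only after fragmentation, I will treat the signal as nonspecific. If recipients acquire ataxin-3 but no GFP under sensitive staining, protein transfer becomes more credible.

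The case for vector escape is indirect, and cells might take up spilled GFP, so I will probe recipients for transgene RNA too. Until then, my plot will be labeled "tag-positive recipients after axon degeneration."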